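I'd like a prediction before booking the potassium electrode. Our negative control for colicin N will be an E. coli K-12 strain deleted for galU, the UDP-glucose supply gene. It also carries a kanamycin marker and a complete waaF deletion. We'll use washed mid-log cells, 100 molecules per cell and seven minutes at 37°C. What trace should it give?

A control defined by a supply defect makes me pause, because a dribble of product can support a strong response. Think of the "uncoupled" adrenaline receptor that still signals when overexpressed, probably because cells amplify the little that works.

For that to happen, some functional receptor must be built. It probably is in ΔgalU alone, which gives nearly wild-type efflux, unlike the transferase deletions ΔwaaG and ΔwaaF. Growth rankings miss this difference, which is why controls are judged by efflux itself.

Your strain, however, also lacks WaaF. Without the second heptose, the lipopolysaccharide has no site for the glucose, however much precursor lingers, and ΔwaaF is already known to be unresponsive in this assay. Expect a trace that follows untreated drift. Use the strain as planned, with your usual zeroing at addition and drift subtraction.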